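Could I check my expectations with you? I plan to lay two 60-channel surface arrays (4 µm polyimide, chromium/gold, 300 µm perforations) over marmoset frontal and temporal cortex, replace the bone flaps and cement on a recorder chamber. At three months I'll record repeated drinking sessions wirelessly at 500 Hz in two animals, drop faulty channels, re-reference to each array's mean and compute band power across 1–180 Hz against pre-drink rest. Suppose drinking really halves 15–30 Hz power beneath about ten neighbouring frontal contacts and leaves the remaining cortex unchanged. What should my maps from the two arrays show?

I start at the cortex, where each contact sums nearby activity with some conducted from farther away. That will soften the patch's edges. Tissue growth over three months may attenuate the signal, but a stable loss cancels in the drinking-to-rest ratio while beta remains above the noise. Sampling at 500 Hz preserves this band comfortably.

Next I wonder where subtracting the mean sends the signal. If ten of sixty contacts share a rhythm, every other frontal contact inherits an inverted copy at one sixth of its amplitude, or 1/36 of its power. With comparable, independent beta elsewhere, halving that copy lowers power there by only roughly 1–2%. The patch would need about ten times the surrounding power to produce a 10% ghost decrease. The separately referenced temporal array inherits nothing.

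Subtraction also removes beta shared across the whole array. If half the resting power were shared, I estimate that the patch would fall to roughly 0.57 of baseline. Erasing the decrease would take about 90% sharing, which seems unlikely across a broad frontal array.

Finally, licking could add muscle activity, but the replaced bone and mean reference should reduce it. I would expect any residue mainly at higher frequencies, where it would be recognisable as a broadband rise.

So I expect a focal 15–30 Hz decrease over those ten or so frontal contacts, approaching 50% (−3 dB) centrally and weaker at the edges. The remaining frontal contacts, the temporal array and the other bands should stay near baseline.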